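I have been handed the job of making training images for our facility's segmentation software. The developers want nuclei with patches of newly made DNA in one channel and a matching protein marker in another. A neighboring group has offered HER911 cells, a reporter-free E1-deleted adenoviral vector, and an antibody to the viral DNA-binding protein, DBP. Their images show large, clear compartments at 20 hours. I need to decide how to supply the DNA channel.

I should use 5-vinyl-2′-deoxyuridine (VdU) with acridine orange–6-methyl-tetrazine. My reflex would be ethynyl-deoxycytidine and a copper click, but that analog hardly marks adenoviral DNA in HER911 cells, however healthy the compartments look. Our ordinary tetrazine dyes probably won't do either, since intercalation is what speeds up VdU detection.

So I'll feed 50 µM VdU between hours 16 and 20, fix, permeabilize, and put DBP in far-red. Fresh probe follows, at 50 µM in PBS for 4 hours at 37°C. I'll accept patches only if they match DBP and exceed my infected, probe-only control.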